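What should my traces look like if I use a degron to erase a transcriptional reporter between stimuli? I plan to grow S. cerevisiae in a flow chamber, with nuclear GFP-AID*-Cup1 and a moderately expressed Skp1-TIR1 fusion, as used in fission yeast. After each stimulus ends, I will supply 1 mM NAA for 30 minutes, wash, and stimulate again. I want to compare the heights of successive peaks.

Your reset period assumes that a component will be quick in a host other than the one that made its name. Performance can change between species, even reversing the order of two designs, and an incomplete reset carries one measurement into the next.

Here that component is the fused receptor. Expect the GFP to fall only partway during each treatment, so that later peaks sit on leftover signal. You could easily mistake that for transcriptional memory.

Although tethering Skp1 should favour ligase assembly and helps in fission yeast, it slows degradation in S. cerevisiae. The mechanism is unknown. Nuclear clearance takes around 120 minutes with the fusion, against around 20 with plain TIR1. In exchange, the fusion loses little or no signal without auxin, whereas plain TIR1 loses about 30%.

Since you are comparing peaks within one strain, I would accept dimmer cells and use plain TIR1 under a medium-strength promoter. Image every few minutes through one NAA treatment to confirm that the signal reaches background within 30 minutes. If you need full brightness, keep the fusion and allow two to three hours for each reset.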